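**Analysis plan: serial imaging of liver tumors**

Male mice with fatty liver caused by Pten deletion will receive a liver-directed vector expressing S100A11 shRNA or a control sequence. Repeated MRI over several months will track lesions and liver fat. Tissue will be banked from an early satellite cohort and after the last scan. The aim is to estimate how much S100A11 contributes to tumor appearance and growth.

Lesion number and volume will be analyzed separately, because this knockdown cuts volume by about half without clearly altering counts.

The treatment also partly depletes S100A10 protein, which neither qPCR nor short cultures reveal. Silencing S100A10 increases tumor number in fatty liver. A flat count could thus reflect two opposing effects, or simply mean that S100A11 does not govern number.

We will measure both proteins by western blot, with their transcripts, in seven or eight livers per arm at one month and after the final scan.

- If S100A10 is maintained, the planned comparison will stand.
- If it is reduced, we will test a second hairpin and switch if that spares S100A10 with equal S100A11 knockdown.
- If both hairpins reduce it, we will add one arm restoring S100A10 during knockdown and another silencing only S100A10. The latter will also show which way liver fat moves in this model, a point on which laboratories conflict.

Estimates will be reported as effects of the vector unless S100A10 is demonstrably maintained or restored.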